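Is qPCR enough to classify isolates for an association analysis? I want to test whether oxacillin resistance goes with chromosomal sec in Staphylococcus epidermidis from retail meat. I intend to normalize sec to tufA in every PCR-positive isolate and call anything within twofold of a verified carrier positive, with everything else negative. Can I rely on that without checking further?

Yes, that comparison separates carriers from trace positives, and you do not need genome sequencing on top. The twofold boundary is the part to change. It describes roughly where chromosomal sec carriers fall, but has not been validated as a pass mark.

Use 100 ng of fresh DNA per reaction and run both genes in duplicate. Add a noncarrier, an extraction blank and a no-template control, and clean up and rerun if any shows sec. With normal tufA amplification, calculate:

ΔΔCq = (sec Cq − tufA Cq) for the isolate − (sec Cq − tufA Cq) for the carrier.

A result near zero or below means carriage. About ten or more, or no detectable sec, means a noncarrier. Retest the interval between from several single colonies instead of automatically calling it negative.

You are right to go beyond bands. In these organisms, template a thousand to millions of times below carrier level can yield the correct sequence and sometimes persists through five restreaks. Including such isolates could distort your association. Resolve the intermediates, then test resistance against the confirmed calls.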